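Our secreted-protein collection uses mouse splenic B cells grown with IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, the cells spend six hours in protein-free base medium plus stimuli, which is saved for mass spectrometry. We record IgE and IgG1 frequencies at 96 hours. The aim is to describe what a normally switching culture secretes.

1. Include 100 ng/mL corticosterone in both collections. Removing serum also removes glucocorticoids that support IgE switching, and two short gaps are enough to reduce it despite the stimuli.

2. Use the pure steroid. B-27 also restores IgE, but its albumin would swamp the spectra.

3. Wash and return cells to serum after each collection. Carry unsupplemented and continuous-serum wells from the same mouse, with equal washes and solvent, so that handling cannot explain differences.

4. Judge the medium by IgE, because IgG1 hardly responds to the gaps. Strip receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix and stain intracellularly.

5. Try several doses, since the starting dose is not optimized. Divide the IgE gained through supplementation by the IgE lost without it, and choose a dose giving about one. Excess steroid can overshoot.

6. Record the steroid with each sample. Restored IgE does not establish that secretion is normal, and dexamethasone, the alternative, can favor plasmablast-like gene expression. Check proteins of interest in collections made with and without steroid.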